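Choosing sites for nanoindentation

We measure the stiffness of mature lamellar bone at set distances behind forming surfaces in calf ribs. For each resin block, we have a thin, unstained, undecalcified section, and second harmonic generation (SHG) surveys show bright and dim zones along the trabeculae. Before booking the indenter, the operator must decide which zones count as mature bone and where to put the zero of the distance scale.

Take both decisions from a mineral map registered to the SHG image. The brightest band is likely to be deep osteoid, which has few fibrils and little or no mineral. Its collagen molecules appear ordered enough to give strong SHG, while mineral may attenuate the signal from bone. Targeting that band would report the stiffness of embedded osteoid as that of mature tissue.

1. Record the surface and interior in one frame, using 910 nm excitation and 450–460 nm detection. Adjust the gain on the bright band so that saturation does not hide the contrast.
2. Acquire calcium and phosphorus maps of that very section. This step matters most, because the band is only about 8 µm across and shifts between consecutive sections.
3. Match osteocyte lacunae to register the images. Matching outer edges would force the osteoid onto the mineral and conceal it.
4. Mark the bordering zone with SHG but little mineral as provisional deep osteoid. Under rotating crossed polarizers, look for birefringent bands continuous with the lamellae, since superficial osteoid has none.
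5. Divide background-subtracted osteoid intensity by background-subtracted bone intensity, using adjacent areas of similar lamellar orientation. Expect more than one. The pattern rests on limited evidence, so verify it across our calves.
6. Put zero at the mineral front, because the SHG edge lies farther out by the width of the band. Do this at every site, since the width varies and some surfaces have no deep layer.
7. Choose mature sites beyond the calcium gradient, which spans roughly 10 µm, to avoid partly mineralized matrix. Confirm the front on the polished block face by backscatter, since that face is a different plane.
8. If stiffness is to be related to fibril content, examine fibrils by transmission electron microscopy. SHG brightness would rank these zones in reverse.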